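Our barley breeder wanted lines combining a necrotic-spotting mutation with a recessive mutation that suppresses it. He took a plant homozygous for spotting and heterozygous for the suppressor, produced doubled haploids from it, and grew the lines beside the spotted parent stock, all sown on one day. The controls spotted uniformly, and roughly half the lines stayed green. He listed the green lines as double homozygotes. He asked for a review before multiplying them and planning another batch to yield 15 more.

The customary reading treats every green plant as homozygous for the suppressor. Its weakness is that an allele known as recessive may stop lesions in a single copy. In Arabidopsis atips1, sid2 does so, and two thirds of the clean offspring of a selfed heterozygote are therefore heterozygous themselves.

That error requires heterozygotes among the plants being scored. These barley lines are doubled haploids, so each carries either two suppressor copies or none. Dominance cannot affect their ratio or their classification, and his reading stands. The work can continue in the ordinary way.

First, confirm that the lines had a fair chance to spot. They were the same age as the controls and grew beside them, and the controls spotted uniformly, so missed induction is unlikely.

Second, compare the counts with 1:1, since half the donor's gametes carry the suppressor. With G green and S spotted lines, calculate chi-square as (G − S)²/(G + S). A value below 3.84 is compatible with that ratio at the 5% level.

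Third, multiply the green lines as double homozygotes, applying whatever identity checks are normal for new stocks. They should breed true, and no test of heterozygotes is needed to support that conclusion.

Fourth, size the next batch with a green fraction of p = 0.5. To recover 15 green lines with about 97.5% confidence, choose N so that Np − 2√(Np(1−p)) is no less than 15. Taking N = 44 gives 22 minus about 6.6, which is sufficient. He should aim for 44 fertile doubled haploid lines, starting with enough extra material to cover his usual losses in regeneration, doubling and germination.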